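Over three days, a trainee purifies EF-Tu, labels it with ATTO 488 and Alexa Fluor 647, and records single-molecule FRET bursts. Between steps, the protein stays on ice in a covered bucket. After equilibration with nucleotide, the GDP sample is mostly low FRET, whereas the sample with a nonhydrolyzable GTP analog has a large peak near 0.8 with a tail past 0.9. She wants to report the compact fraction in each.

Question 1. When can sample storage make EF-Tu look too compact?

Answer. Freezing and thawing the labeled protein, even with glycerol, can unpredictably add a population at efficiency 0.9–1. Each thawed aliquot therefore needs checking against never-frozen protein.

Question 2. Could that explain her tail?

Answer. It could not, because her protein stayed on ice from purification to measurement and was never frozen.

Question 3. How should she proceed?

Answer. She should fit the open and compact populations as usual, retain the tail, and divide the compact area by their combined area.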